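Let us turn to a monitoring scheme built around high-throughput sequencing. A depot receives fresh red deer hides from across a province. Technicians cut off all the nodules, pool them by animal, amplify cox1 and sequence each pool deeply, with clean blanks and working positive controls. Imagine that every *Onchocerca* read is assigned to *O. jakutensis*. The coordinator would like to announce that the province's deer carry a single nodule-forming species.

Before you agree, ask what had a chance of getting into the tube. The person who skinned the deer has already sorted the parasites for you. Nodules of *O. jakutensis* cling to the skin and travel to the depot. Those of *O. flexuosa* lie mainly in the fascia of the back muscles and leave with the venison. You could get these same reads from a province where *O. flexuosa* is common, and ten times the depth would change nothing.

So move your technicians to the skinning floor. Have them select deer without regard to visible nodules, give hide and carcass the same number, and get to both before anyone trims. On the inner hide, they concentrate on the lower back and thighs. On the carcass, they follow the fascia from the shoulder blades to the sacrum and then cover the thighs. Every nodule is labelled by surface and region, and any surface they miss is entered as unexamined.

Keep your sequencer, but make separate hide and carcass pools for each deer, and check morphology before grinding anything. Position alone will not name a worm. Then draw up a table of species against surface. The evidence for this separation is limited, and another skinning technique might divide things differently, so that table is your local check. Work out each prevalence among the deer whose relevant tissue was searched.

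What if you still get a zero? Your upper 95% limit is roughly 3/(n × s), with n animals and a probability s of detecting an infected one. Notice that s includes getting the nodule into the sample. For *O. flexuosa* at the depot, it is unknown and possibly close to zero, so you can quote no limit.

For now, our coordinator may announce the proportion with confirmed *O. jakutensis*, adding that *O. flexuosa* has yet to be properly sampled.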